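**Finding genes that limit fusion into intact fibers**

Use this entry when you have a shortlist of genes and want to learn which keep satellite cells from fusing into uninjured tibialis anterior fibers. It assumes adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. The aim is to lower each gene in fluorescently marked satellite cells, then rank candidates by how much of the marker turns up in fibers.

A quick ranking can mistake cell loss or direct fiber infection for fusion.

1. **Pilot tail-vein RCAS.** Although it prefers dividing cells, it labels enough satellite cells here to score. Performance differs from lab to lab, so give titered control virus to a few TVA-positive and TVA-negative mice.
2. **Keep EdU on throughout dosing and several days after.** The virus may be catching rare dividing cells. At three weeks, require scorable, TVA-dependent labeling of mostly EdU-negative Pax7+ cells, or change to conditional knockouts.
3. **Deliver the hairpins.** From three days after tamoxifen, inject concentrated RCASBP(A)-shRNA-mCherry daily for three days. Include titer-matched scrambled virus for a baseline and tristetraprolin hairpins as a positive control.
4. **Harvest three weeks later.** Divide labeled fibers by labeled single cells, and score MyoD alongside, because a shrinking denominator also raises the ratio.
5. **Add a harvest near day three.** Only anecdote says fibers are unlabeled then, so look for dark fibers beside already red satellite cells.
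6. **Choose hits.** Pursue genes whose confirmed depletion raises the ratio beyond what cell loss or early fiber labeling explains.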